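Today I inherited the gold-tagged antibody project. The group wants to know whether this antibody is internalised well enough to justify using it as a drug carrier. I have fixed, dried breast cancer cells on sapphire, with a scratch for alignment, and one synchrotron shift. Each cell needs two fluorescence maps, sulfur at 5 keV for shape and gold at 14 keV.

My verdict rests on the cell keeping its shape between maps, and drying doesn't guarantee that. If the 5 keV pass pulls the margin inward, gold measured later will mimic internalisation, and we could back the wrong antibody. The scratch can't rescue me, since it only tracks the sapphire. I'll therefore do all the gold maps first and finish with sulfur at minimal dwell. The evidence for such contraction is qualitative and conflicting, so I'll take pictures at the start and end to see whether it happens here.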